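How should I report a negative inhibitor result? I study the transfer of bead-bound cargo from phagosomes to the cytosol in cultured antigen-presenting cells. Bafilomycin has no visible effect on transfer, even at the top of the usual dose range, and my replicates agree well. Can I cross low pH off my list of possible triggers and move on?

Keep it on the list for now. Report that transfer was not detectably reduced, which suggests that strong acidification is unnecessary while leaving a role for mild acidity open. In dendritic cells, a small pH drop can persist at 0.5 µM bafilomycin, and cargo can keep escaping even though ammonium chloride would shut it down. Not every group sees this, so make two checks in your system.

First, feed the cells pHrodo beads resembling your cargo beads. At intervals through the chase, antibody-stain external beads on ice to exclude them and immediately read the live cells. Compute (inhibited signal − initial signal)/(vehicle signal − initial signal). The initial reading matters because a signal far below vehicle may still be climbing.

Second, test transfer under vehicle, bafilomycin and ammonium chloride side by side. Use the least base that stops the climb, never wash it out, and verify that your reporter still responds. Its effects on swelling and trafficking mean that inhibition falls short of proof.

You can cross pH off, within your detection limits, if transfer survives both agents with neutralisation confirmed.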